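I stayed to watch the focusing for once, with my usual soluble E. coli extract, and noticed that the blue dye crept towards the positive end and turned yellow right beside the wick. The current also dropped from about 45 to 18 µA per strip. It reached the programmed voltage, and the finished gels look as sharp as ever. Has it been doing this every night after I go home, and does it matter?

Yes, it has almost certainly done that every night, and it's all normal. Bromophenol blue is negatively charged, so it migrates towards the positive electrode. It's also a pH indicator, changing from blue to yellow between about pH 4.6 and 3, and the region beside that wick is acidic.

The current falls because salts move out into the wicks, while proteins and ampholytes lose their net charge as they reach their isoelectric points. A drop from 45 to 18 µA, with the programmed voltage reached and sharp gels afterwards, is just what you want, so keep your protocol as it is.

Jot those currents down as a baseline. If a future sample sits at the current limit and never reaches voltage, suspect excess salt.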